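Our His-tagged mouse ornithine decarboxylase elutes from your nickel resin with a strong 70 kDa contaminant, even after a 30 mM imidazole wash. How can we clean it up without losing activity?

If you are expressing in E. coli, the likeliest contaminant is the chaperone DnaK, which binds your protein and so survives imidazole washes. With ODC on the column, wash with 10 to 20 column volumes of buffer containing 5 mM ATP, 10 mM MgCl2 and 150 mM KCl at pH 7.5, pausing for 15 minutes partway through. Run that wash on a gel, where a released 70 kDa band supports DnaK. Inducing at 16 to 18 °C often reduces it next time.

If ATP does nothing, suspect ArnA or GlmS, which bind nickel directly. Use less resin, load in 20 mM imidazole and elute with a 30 to 300 mM gradient, or try cobalt resin. An anti-His blot will check for a tagged product, and mass spectrometry will identify a stubborn band.

My fallback would be anion exchange at pH 7.5 with a shallow gradient to 500 mM NaCl. Gel filtration removes hexameric ArnA well, but separates DnaK poorly from the roughly 105 kDa ODC dimer.

To preserve activity, work cold with 20 to 50 µM PLP, 10% glycerol and 0.5 mM TCEP, and protect from light. Desalt promptly into buffer with PLP and 2 mM DTT, since ODC loses activity without reductant. Compare specific activity after each step and freeze single-use aliquots.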